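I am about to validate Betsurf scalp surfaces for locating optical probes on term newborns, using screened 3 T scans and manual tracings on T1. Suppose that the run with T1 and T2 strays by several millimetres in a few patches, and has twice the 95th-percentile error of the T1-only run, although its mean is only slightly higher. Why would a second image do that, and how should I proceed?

Adding T2 can cause just such local errors, which the mean understates. The reason is unknown. Weaker scalp contrast on T2 may draw the fit away, or your T1 tracings may favour T1-only methods by counting any mismatch between images as error.

Check alignment, and omit T2 unless it helps against tracings on both contrasts. T1-only fitting can still leave large worst errors, which automatic thresholding can shrink considerably. For your probes, threshold T1 where w0 × w1 × (m0 − m1)² peaks, w being each side's voxel fraction and m its mean intensity, and fill the outline in three planes.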